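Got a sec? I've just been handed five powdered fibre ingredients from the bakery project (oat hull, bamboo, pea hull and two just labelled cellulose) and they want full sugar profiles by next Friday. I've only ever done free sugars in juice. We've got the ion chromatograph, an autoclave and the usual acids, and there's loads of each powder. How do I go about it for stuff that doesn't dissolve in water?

Use two-stage sulfuric acid hydrolysis, following NREL's free procedure, Determination of Structural Carbohydrates and Lignin in Biomass.

In triplicate, stir 300 mg of fine powder with 3 mL of 72% acid at 30 °C for an hour, crushing lumps frequently. Carefully add 84 mL of water and autoclave in pressure-rated bottles for an hour at 121 °C. Autoclave known sugars in 4% acid alongside to correct for losses.

Cool, filter and dilute about 200-fold for glucose and 20-fold for minor sugars. With amperometric detection, calibrate for glucose, xylose, arabinose, galactose, mannose and rhamnose, using weaker hydroxide than for juice to separate them.

Report on dry weight, measured separately at 105 °C. Starch counts as glucose, and pea hull's uronic acids need a separate assay. Practise on one cellulose first, expecting roughly 90% or more total polysaccharide. Coarse microcrystalline grades can dissolve slowly, so if either cellulose reads low and leaves white residue, mill it and try four hours in the 72% acid at room temperature, checking that xylose doesn't fall.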